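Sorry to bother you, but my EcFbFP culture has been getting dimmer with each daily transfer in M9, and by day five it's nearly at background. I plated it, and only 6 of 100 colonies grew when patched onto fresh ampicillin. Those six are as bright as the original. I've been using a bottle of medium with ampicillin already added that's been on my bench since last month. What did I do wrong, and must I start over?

You don't need to start from scratch. Most of your cells have lost the plasmid, almost certainly because selection failed, but the six bright colonies show that the construct still works.

The likely culprit is that bottle, since ampicillin breaks down over weeks at room temperature. Serial transfer makes it worse, because beta-lactamase carried over with the culture destroys what remains, letting faster growing cells without plasmid take over. It's a very common slip.

Streak two or three of the bright colonies on fresh ampicillin plates, or use your original glycerol stock if you have one. Grow a single colony, check its fluorescence, and freeze stocks in 15 to 25% glycerol at −80 °C. Replace the old medium, and add ampicillin to 100 µg/mL from frozen aliquots on the day of use. Carbenicillin at the same concentration is more stable, if available.

At each transfer, pellet and resuspend the inoculum in fresh medium, and avoid long spells in stationary phase. Patch colonies again on days three and five, when nearly all should be resistant. If loss continues, reduce expression between measurements or move the reporter to a kanamycin vector.

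If those five days were an experiment, do repeat that run, because its fluorescence mostly reflects how many cells still carried the plasmid.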